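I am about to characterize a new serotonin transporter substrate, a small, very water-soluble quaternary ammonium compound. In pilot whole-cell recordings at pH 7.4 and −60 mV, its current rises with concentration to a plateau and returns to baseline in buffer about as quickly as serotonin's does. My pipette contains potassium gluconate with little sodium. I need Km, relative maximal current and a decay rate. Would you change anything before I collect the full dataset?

Keep your pH 7.4 bath and your ordinary buffer washout. Those conditions mislead when a lipophilic amine crosses the membrane as a neutral base, inhibits from the cytoplasm, and later diffuses out to rebind. Such substrates need pH 5.5 and a direct switch into saturating blocker. Your quaternary compound is permanently charged and has no neutral base, so acidification has nothing to suppress.

Give each concentration for 5 seconds, divide the steady current by that cell's response to 10 µM serotonin, and fit I = Imax·C/(Km + C). For kinetics, choose five to ten times Km, wash into buffer within 100 ms, and fit one exponential. Handle serotonin the same way.

Expect serotonin to decay at roughly 3 s⁻¹, a rate set by the potassium-dependent return step. If your compound matches, report a current decay rate with its ionic conditions, since actual release could be faster.

Findings on these kinetics vary among labs, so confirm as you go that the plateau holds at your highest concentration and that washout stays free of rebound.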